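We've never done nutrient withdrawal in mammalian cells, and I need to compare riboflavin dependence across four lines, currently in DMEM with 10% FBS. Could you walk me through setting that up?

I'd run a riboflavin dose response in riboflavin-free DMEM with 10% dialysed FBS, since ordinary serum supplies enough to blur the comparison. The medium may need a custom order. Use one serum lot throughout, and first adapt all four lines for a week with riboflavin restored to the usual DMEM level of 0.4 mg/L, about 1 µM.

Wash the cells twice with PBS and seed triplicate wells with 0, 1, 3, 10, 30, 100 and 1,000 nM added riboflavin. Around 10,000 to 20,000 cells per well in 24-well plates is a reasonable start. Include your usual medium to reveal any effect of dialysed serum. Riboflavin is light sensitive, so make a 100 µM stock in water, filter it, and keep stocks and media in foil.

Change the medium every two days and follow growth for 10 to 14 days, counting and reseeding before confluence, because internal flavins take several divisions to deplete. Use cell or nuclear counts, as MTT and resazurin depend on the metabolism you're perturbing.

Across three independent experiments, compare the concentration supporting half of each line's maximal growth rate. Track population doublings too, since faster lines deplete sooner and can look more dependent. Restore riboflavin to some depleted wells to confirm rescue. If nothing slows, suspect residual serum-bound flavins and try 5% dialysed serum with matched controls.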